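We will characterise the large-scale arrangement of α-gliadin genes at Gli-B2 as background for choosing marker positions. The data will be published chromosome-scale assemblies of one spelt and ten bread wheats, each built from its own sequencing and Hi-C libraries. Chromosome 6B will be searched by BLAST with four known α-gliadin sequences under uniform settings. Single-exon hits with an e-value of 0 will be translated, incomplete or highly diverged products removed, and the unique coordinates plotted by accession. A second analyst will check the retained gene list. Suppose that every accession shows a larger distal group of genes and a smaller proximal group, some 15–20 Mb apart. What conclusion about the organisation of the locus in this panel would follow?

Your inference depends on whether eleven matching plots reflect shared biology or a shared error. Wheat is repetitive enough that a misplaced scaffold could split one cluster in an assembly. Here, though, each accession has its own reads and Hi-C contacts, so chance misplacement would have to move a similar subset of genes a similar distance in the same direction eleven times. Common software or reference-guided ordering could make errors less independent, but Hi-C contact frequency falls steeply with distance, and a block misplaced by 15–20 Mb would generally show stronger contacts with its true neighbours. Local inversions and collapsed tandem copies are plausible, whereas the same large displacement surviving throughout the panel is unlikely.

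Your search is also common to all accessions, and uniform settings don't guarantee equal recovery. Four queries, a stringent threshold and removal of incomplete products will miss more copies where genes are divergent, pseudogenised or poorly assembled. That can shift counts and cluster boundaries, but it cannot create strong hits at a distant position. To turn a continuous array into two groups, it would have to remove all intervening copies across many megabases in every accession. That is improbable for intact α-gliadins, although the interval could contain fragments you haven't plotted.

You could therefore conclude that the retained α-gliadin genes at Gli-B2 form two separate subclusters, a larger distal one and a smaller proximal one about 15–20 Mb apart, and that this organisation is conserved across the spelt and ten bread wheats examined. Exact copy numbers and distances are less certain than the overall arrangement, and one spelt does not represent all spelt. For your markers, choose unique sequence in or flanking each subcluster, since recombination across that interval could separate them and a single marker may not track both.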